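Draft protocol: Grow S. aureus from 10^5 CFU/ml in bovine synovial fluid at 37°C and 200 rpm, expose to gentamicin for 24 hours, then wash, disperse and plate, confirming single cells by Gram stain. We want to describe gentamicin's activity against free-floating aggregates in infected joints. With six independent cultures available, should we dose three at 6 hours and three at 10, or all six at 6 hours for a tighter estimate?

Comments: Undercounting of cells stuck together is the obvious concern, but the Gram stain covers that. The larger issue is that one option samples a developing system at a single stage to support a claim about all stages. Replication makes such an estimate more precise without making it any broader.

Six-hour cultures tend to hold 5–30 µm aggregates, with visible clumps following by about 9 hours. Infected joints can contain either, and gentamicin may act differently on them, so six early cultures could give a confident answer to half your question. Split them, treating the hours as provisional and size as the signal to dose.

1. Check timing with your isolate, fluid lot and vessel, because other labs' results are mixed. Image before, at and after 6 hours.
2. Dose three cultures when most cells are in 5–30 µm aggregates and no clumps are visible.
3. Dose the others once you can see clumps.
4. Calculate killing from each group's load at dosing, and generalise only if the sizes agree.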